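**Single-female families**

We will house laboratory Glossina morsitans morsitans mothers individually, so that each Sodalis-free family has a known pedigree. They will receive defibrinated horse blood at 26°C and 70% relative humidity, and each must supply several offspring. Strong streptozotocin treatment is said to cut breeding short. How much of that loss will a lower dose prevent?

At 0.5 µg/ml, expect to avoid the drug-induced sterility, with fecundity preserved and offspring fertile and Sodalis-free.

1. Exclude 2.5–20 µg/ml, because ovarian atrophy caps each family at one larva even with normal Wigglesworthia density.
2. Dose all meals at 0.5 µg/ml from emergence, because continuous feeding is the regimen known to work.
3. Log each mother's larvae alongside untreated females through cycle two at least, since one deposition can precede sterility.
4. Screen the progeny, because clearance is judged in that generation, and breed from the cleared families.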